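When you assign immunity genes to an antibacterial type VI secretion effector with two toxic ends, self-competition alone can miss a whole toxin–immunity pair. In one Aeromonas effector, a secreted truncation carrying one predicted cell-wall-targeting domain does no detectable harm to kin lacking both immunity genes. Yet it intoxicates Escherichia coli when more strongly induced in an attacker stripped of other effectors. Against the full effector, kin need one immunity protein, whereas E. coli needs both. Kin results alone would wrongly suggest an inactive domain and a needless immunity gene.

Why kin survive is unknown. They may resist without an immunity protein, perhaps through different peptidoglycan, or may simply receive less toxin.

Start with kin lacking the effector and both immunity genes, carrying an empty vector, either immunity gene, or both. Use attackers lacking their chromosomal copy of the effector and expressing the full effector or either single-toxin truncation, with the secretion domain intact. Include empty-vector and secretion-deficient attackers. A 4:1 attacker-to-prey ratio for four hours on LB agar at 30 °C works, with 0.05% arabinose as inducer. Assign a pair when only one immunity gene protects against a truncation.

If a truncation spares kin:

1. Confirm that it is secreted. Express its toxic domain in a second species, such as E. coli, with a periplasmic signal for cell-wall enzymes and the secretion domain alone as a control. Toxicity shows activity, but not that a delivered dose will kill. If there is none, check expression and leave its activity unresolved.

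2. Identify the attacker's other antibacterial effectors, whose killing would mask yours. Compare wild-type and secretion-deficient secretomes, since genome analysis can miss one.

3. Delete these effectors too, keeping immunity and structural genes. Confirm that this attacker no longer kills the second species, and kills again when given the full effector.

4. Repeat the mapping with the second species, stripped attacker and stronger induction together; 0.1% arabinose works. Prey susceptible to both domains should need both immunity genes against the full effector. Before attributing a difference to the prey, test both species with the same attacker and induction.

Self-competition often suffices: it resolves this effector's other domain and the strain's other known effectors. A similar blind spot is reported for a Vibrio cell-wall effector, but how common it is isn't established. Follow up any domain that spares kin, and don't count on E. coli being susceptible.

If kin resolve both pairs, the mapping is complete. Otherwise, don't call the domain inactive: test it in a susceptible second species, with a stripped attacker and stronger induction.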